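PET cell tracking is meant to tell us where injected cells go. The cells carry a radioactive metal, but those that die release it, and it collects in bone, so the scan exaggerates how many cells got there. Any marker that can move independently may end up somewhere its carrier never went. Keep that in mind as we turn to your plan.

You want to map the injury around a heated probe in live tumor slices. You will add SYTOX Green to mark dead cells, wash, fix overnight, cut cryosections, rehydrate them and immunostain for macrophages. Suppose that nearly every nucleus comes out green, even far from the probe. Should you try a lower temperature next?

Notice how much handling separates your labeling from your photograph. A marker that isn't anchored can move during that interval, enlarging the territory it seems to report. Your dye could be wandering like the metal, with formerly healthy nuclei collecting it as bone does. You would overestimate death and weaken an injury that may have been just right.

In tumor slices, SYTOX Green can stay localized through fixation and cutting, then spread to all nuclei when sections are wetted, probably because leftover dye enters cells that are now all permeable. So keep your temperature for now. Warm an unused slide in a closed box with desiccant, air-dry it in darkness, and photograph it without buffer, mountant or coverslip. Then stain for macrophages and align the two pictures by edges and holes, taking the injury boundary from the dry one.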